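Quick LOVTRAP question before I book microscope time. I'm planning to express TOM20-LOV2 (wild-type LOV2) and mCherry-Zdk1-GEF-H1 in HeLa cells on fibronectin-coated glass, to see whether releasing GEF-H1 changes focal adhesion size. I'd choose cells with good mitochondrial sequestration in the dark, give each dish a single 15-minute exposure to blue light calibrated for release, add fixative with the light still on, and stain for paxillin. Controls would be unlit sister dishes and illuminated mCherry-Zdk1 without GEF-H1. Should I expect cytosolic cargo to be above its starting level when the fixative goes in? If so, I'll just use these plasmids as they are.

LOVTRAP was built for reversible release over seconds to minutes in cultured mammalian cells. Zdk1 binds dark-state LOV2 on the mitochondria, lets go when blue light changes its conformation, and rebinds as LOV2 relaxes. Keeping cargo out therefore depends on keeping enough LOV2 in the lit state, and on the released protein lasting for the duration of the experiment.

Wild-type LOV2 relaxes in tens of seconds, which would matter if you flashed the dish and then carried it to a bench for fixation. Under a sustained exposure calibrated for release, though, molecules that relax are simply excited again. You are also adding fixative with the light on, so there is no dark interval for recapture. A slow-recovering mutant would let you use less light, but you don't need one to maintain release.

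Could the released pool fade despite the light? Over many hours, degradation and new synthesis could reset its level, but a single 15-minute exposure leaves little time for that, and no dish has a history of earlier cycles. Too much cargo for the available anchor would blunt the rise by raising the dark baseline, which is what your selection for good sequestration guards against.

GEF-H1 does differ from a freely soluble cargo because it binds microtubules, where its activity is restrained. Some of what you release will probably land there. That should reduce the size of the cytosolic increase, but binding is reversible, so enlarging the pool outside the mitochondria should still enlarge the free fraction's concentration. Whether the increase is enough to change adhesions is the question your experiment asks, and 15 minutes is a reasonable window for RhoA-driven adhesion growth. Effects of blue light itself are covered by the illuminated mCherry-Zdk1 cells, while the unlit sisters account for leakage in the dark.

So yes, I would expect cytosolic cargo to be above its starting level when the fixative goes in. Use the plasmids as they are and book the time.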